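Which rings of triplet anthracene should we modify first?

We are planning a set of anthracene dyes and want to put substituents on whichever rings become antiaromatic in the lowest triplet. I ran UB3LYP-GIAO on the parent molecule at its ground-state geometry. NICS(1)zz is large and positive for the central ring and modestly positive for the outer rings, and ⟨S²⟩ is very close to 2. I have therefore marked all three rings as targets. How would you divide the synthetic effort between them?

Reading each positive UB3LYP value as antiaromatic is common practice, but it can give you a false target. For the lowest triplet (T1) of small acenes, UB3LYP puts NICS(1)zz roughly 10–30 ppm above full π-space CASSCF, which includes nondynamic correlation. That is enough to make a nonaromatic ring look antiaromatic, even with a clean ⟨S²⟩. Settle the outer rings before ordering reagents.

1. Keep your geometry and run CASSCF-GIAO, for example in Dalton, with the orbitals optimized for T1. Make all fourteen π electrons and all fourteen valence π orbitals active. This is feasible with 6-311G(d), and it is the step that matters most.
2. Confirm the state from its symmetry and dominant configurations, since CASSCF can put states in the wrong order.
3. Evaluate NICS(1)zz = −σzz at 1 Å above each ring center, with z perpendicular to the ring. Keep only the orbital contribution, so that you can compare with the ground state.
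4. Read clearly positive values as antiaromatic, clearly negative ones as aromatic, and those within a few ppm of zero as nonaromatic. Ground-state benzene is about −27 ppm.
5. Check that isotropic NICS(0) and NICS(1) are also near zero for any ring you call nonaromatic. NICS(0)zz can stay strongly positive there, so do not rely on it. If doubt remains, map the isotropic shielding. Strong antiaromaticity gives a deshielded interior, with bond shielding weakened and pushed outward.

If CASSCF is beyond your resources, add UHF-GIAO with the same geometry and basis as your UB3LYP job. UHF usually errs the other way, although the pair is not a strict bound. Accept labels they share. Where modest values straddle zero, report both and call the ring probably nonaromatic.

Expect the central ring to remain antiaromatic and the outer rings to be essentially nonaromatic. By your criterion, that puts the effort on the central ring. These labels describe the unrelaxed parent, so recheck the substituted dyes.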